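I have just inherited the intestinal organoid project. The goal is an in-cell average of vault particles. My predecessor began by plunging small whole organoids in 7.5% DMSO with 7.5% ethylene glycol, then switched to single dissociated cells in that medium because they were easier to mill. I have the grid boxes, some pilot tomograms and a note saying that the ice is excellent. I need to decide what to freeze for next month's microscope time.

First I should titrate the cryoprotectant downward until vitrification fails, then settle on the lowest dose that works reliably. The specimen shrank while the recipe stayed put. Excellent ice only tells me there was enough, and anything beyond enough takes away the protein–solvent contrast I need for alignment.

My landmark is the isolated 6/8-cell mouse blastomere, for which 2.33% of each agent suffices and 1.75% does not. My cells are smaller and of another type, so I cannot simply borrow that threshold. I'll try 3.5%, 2.33%, 1.75%, 1% and none, with the old medium for reference. I'll keep blotting constant, avoid clumps and inspect lamellae from several grids per dose.

I don't know how much resolution this alone will buy. I'll compare contrast at similar thickness and defocus, then plot inverse squared resolution against the natural log of particle count, using one microscope throughout. The slope is 2/B, so steeper is better. I also want an intact-organoid average to check that dissociation hasn't altered the structure.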